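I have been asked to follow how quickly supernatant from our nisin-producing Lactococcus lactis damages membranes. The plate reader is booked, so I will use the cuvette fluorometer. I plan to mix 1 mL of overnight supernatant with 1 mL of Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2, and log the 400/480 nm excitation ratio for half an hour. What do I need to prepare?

First I need to bring the supernatant to pH 6.2 with 1 M NaOH. Left acidic and full of lactate, it can dim this sensor and wipe out both excitation peaks despite the MES. The fluorometer would keep logging ratios, but I could not read them as membrane damage. Neutralizing preserves the peaks.

I will also excite at 440 nm, keeping emission at 520 nm, and accept only time points where that signal is below the average of the 400 and 480 nm signals. Any sample that fails gets another run at a verified pH of 6.2.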